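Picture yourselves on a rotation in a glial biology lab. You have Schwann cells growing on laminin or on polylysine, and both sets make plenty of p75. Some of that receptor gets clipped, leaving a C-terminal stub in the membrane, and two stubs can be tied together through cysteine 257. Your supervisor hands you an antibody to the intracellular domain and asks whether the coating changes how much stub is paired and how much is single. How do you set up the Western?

Most of you would skip the reducing agent. With this fragment, though, that can give you a long smear and hardly any monomer, probably because protein is stuck in aggregates. Divide by that shrunken monomer band, and pairing looks greater than it is.

So remember one percent. Put 1% β-mercaptoethanol in your SDS sample buffer instead of the familiar five. The smear clears, yet the dimer, linked within its transmembrane segment, survives. And don't reach for equimolar DTT, which can break it.

Lyse cold with protease inhibitors and 10 millimolar iodoacetamide, then give every sample the same heat and the same time in buffer. Look for monomer at 25 to 30 kilodaltons and dimer at about 50. Full reduction or a C257A mutation should abolish that dimer.

Now, this number is one lab's experience, so try zero, one and five yourselves, in well-spaced lanes. Come down if the dimer goes, and edge up if the smear stays. Finally, report what you used. Your ratio compares the two coatings, but it doesn't count dimers in living cells.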